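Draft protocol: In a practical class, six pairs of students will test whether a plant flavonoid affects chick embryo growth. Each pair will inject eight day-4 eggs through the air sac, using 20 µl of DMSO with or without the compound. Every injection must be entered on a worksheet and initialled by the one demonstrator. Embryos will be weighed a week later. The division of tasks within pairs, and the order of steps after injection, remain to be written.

Comments: One person must approve work at six benches, so delays will fall unpredictably just after treatment. Paperwork seems biologically neutral, but a specimen awaiting a signature goes on being exposed, and its posture may keep the most fragile part closest to the dose.

A student will naturally leave an injected egg upright, with its hole showing, until the demonstrator comes. The embryo then sits atop the yolk beneath the air sac, where it probably meets strong DMSO. Experience suggests that even a few minutes of this increases mortality, by an amount that isn't known. The class could have fewer embryos to weigh, and might attribute to the flavonoid deaths that reflect who was kept waiting. The instructions should have every egg lying down before any paperwork begins.

1. Give each pair molten paraffin, prepared labels and a cradle that holds eggs on their sides.
2. One student disinfects and drills a single egg, then dispenses 20 µl onto the unbroken inner shell membrane.
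3. The partner seals it immediately and lays it horizontally, within seconds of the dose.
4. Only now do they complete the worksheet, seek initials or begin another egg, alternating compound and vehicle.
5. The demonstrator inspects the eggs where they lie, and returns them to the incubator still horizontal, with no period of standing.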